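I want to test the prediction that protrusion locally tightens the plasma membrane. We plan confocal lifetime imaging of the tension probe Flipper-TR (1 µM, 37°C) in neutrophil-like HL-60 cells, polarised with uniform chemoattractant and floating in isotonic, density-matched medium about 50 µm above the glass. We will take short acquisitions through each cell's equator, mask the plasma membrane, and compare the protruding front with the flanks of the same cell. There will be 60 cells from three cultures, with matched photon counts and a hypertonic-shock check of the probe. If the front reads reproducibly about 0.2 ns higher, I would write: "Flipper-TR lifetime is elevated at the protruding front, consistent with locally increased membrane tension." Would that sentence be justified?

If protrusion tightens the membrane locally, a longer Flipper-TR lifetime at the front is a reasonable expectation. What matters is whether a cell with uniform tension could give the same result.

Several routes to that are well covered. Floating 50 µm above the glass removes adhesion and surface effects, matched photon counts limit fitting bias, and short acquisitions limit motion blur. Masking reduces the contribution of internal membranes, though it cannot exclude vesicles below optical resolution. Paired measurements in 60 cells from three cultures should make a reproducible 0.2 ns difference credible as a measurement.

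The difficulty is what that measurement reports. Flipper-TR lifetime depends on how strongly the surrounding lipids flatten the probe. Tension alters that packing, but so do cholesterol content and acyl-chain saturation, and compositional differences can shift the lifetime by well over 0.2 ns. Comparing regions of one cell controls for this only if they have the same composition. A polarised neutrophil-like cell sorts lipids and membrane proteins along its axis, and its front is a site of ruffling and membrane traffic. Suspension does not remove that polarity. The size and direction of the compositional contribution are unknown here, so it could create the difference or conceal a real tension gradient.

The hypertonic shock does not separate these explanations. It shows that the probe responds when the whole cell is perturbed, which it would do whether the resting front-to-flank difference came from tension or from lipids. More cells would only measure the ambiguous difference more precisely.

So I need to ask whether the proposed sentence depends on resolving that ambiguity. Its first half reports an elevated lifetime, which the paired measurements would establish. Its second half says that this is consistent with increased tension. Higher tension generally lengthens the probe's lifetime in cell membranes, and the hypertonic shock checks that response in these very cells. The prediction was also made beforehand and could have failed, since the front might have read the same as the flanks or lower. Nothing in the wording says that tension is the only explanation, assigns it a magnitude, or claims that protrusion has been shown to cause it.

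It would be different if the set-up itself treated the two regions unequally, for example by pressing one against the glass while leaving the other free. Here both are unattached, lie in the same equatorial plane and face the same medium. Composition remains a general limitation of the probe, and the cautious phrasing already leaves room for it.

If the front reproducibly reads about 0.2 ns higher, the sentence is justified as written. I would run the experiment as described and mention in the discussion that local lipid differences could contribute.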